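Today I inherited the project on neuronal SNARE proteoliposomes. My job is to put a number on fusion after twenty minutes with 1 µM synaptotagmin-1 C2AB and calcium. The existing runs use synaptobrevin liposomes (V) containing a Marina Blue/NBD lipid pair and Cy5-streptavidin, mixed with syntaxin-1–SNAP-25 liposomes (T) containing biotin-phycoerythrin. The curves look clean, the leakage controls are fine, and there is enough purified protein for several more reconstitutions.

Everything so far rests on one assignment of probes. Under C2AB stimulation, reversing it can greatly weaken both signals, which clean repeats would never show me. My priority is therefore to measure the reaction both ways.

1. I will make four batches. V1 and T2 get 1.5 mol% each of Marina Blue-PE and NBD-PE, plus trapped Cy5-streptavidin. T1 and V2 get biotin-phycoerythrin.
2. I will use 1:600 protein:lipid, 0.25 mM lipid per population and 4 µM of either content probe at loading. Extra Cy5-streptavidin could widen the content discrepancy.
3. I will compare corresponding batches for lipid concentration, incorporated protein, size and spectra with and without detergent, so that a poor batch cannot masquerade as a labeling effect.
4. Every condition gets V1 + T1 beside V2 + T2, across independent preparations. I will include 5 µM unlabeled streptavidin outside, except in the content detergent calibration.
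5. If available, Munc18-1, Munc13-1, NSF and αSNAP together will provide an efficient reference, which should be nearly symmetric.
6. I will calibrate both membranes at several dye densities using E = 1 − F/F₀, with F and F₀ the dilution-corrected donor intensities before and after detergent. From density x, one round of equal-sized fusion gives a baseline-subtracted, normalized signal of [E(x) − E(x/2)]/E(x), only about 15–20% at my density.
7. I will titrate each content probe against the other. Cy5-streptavidin should saturate near 1:1, while phycoerythrin may still add signal at fourfold excess.

My report will show the two orientations separately. Calibrated agreement, including content mixing, would support a fusion estimate. A gap beyond preparation variability means I quote neither value nor their average as fusion. I would suspect dye extraction by basic T SNARE residues or repeated fusion by an active V subset, though both remain unproven. There is no general correction factor I could apply.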